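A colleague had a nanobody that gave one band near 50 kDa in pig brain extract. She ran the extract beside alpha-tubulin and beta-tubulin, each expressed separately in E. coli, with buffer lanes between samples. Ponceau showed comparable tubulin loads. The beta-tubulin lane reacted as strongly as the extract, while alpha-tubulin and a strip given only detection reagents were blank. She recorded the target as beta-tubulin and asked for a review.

Partners that migrate together can apparently reassociate on a blot, so one extract band need not mean that one chain carries the epitope. When binding has been seen only where both partners are present, that calls for mixed lanes, followed by overlay and ELISA if only the mixture reacts.

Here, beta-tubulin made in bacteria gave the full signal with no alpha-tubulin available, and buffer lanes guarded against spillover. One chain is therefore sufficient. Her assignment stands, and she can use the nanobody for beta-tubulin westerns without further partner tests.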